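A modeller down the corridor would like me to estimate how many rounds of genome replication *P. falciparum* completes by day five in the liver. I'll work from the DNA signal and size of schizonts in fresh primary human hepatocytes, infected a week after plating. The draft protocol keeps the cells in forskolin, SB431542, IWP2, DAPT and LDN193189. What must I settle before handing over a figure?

My estimate will reflect how well the medium lets parasites grow. In human hepatocytes of this culture age, the five-compound mix gives poor falciparum schizont size and counts, so I could mistake a culture limitation for parasite biology. Having three individually useful ingredients doesn't save it. One additive is the way to go. Either SB431542 or DAPT would serve for counts, but I need growth and maturation, and IWP2 increases size, DNA content and MSP1. I'll rewrite the protocol around serum-free Williams' E, B27 and 0.5 µM IWP2, and report that medium with my estimate.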